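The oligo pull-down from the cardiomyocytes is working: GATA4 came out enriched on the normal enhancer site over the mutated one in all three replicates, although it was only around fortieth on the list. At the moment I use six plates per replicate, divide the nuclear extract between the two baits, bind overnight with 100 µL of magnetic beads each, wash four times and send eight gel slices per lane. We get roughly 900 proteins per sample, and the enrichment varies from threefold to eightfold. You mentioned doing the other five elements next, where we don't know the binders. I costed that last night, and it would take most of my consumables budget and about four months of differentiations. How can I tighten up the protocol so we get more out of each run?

I'd replace the gel slices with on-bead digestion and one MS run per sample, then cut the background and scale down. That takes five elements from 240 runs to 30.

Overnight binding on that many beads favours sticky proteins. Try 20 µL of beads saturated with oligo and 300 to 500 µg of extract for 90 minutes at 4 °C. Preincubate the extract with about 10 µg of poly(dI-dC), and wash quickly in 150 mM salt with 0.1% NP-40. Finish with detergent-free washes, moving the beads to a fresh tube.

Pilot this on one batch by GATA4 western, comparing two extract amounts and two competitor levels. Include a crossed pair: preclear one half on mutant beads and the other on normal beads for an hour, then put each supernatant on fresh beads of the opposite type. This removes sticky proteins from both and depletes the factor from the control. It may not help every site, so keep it only if the ratio improves and mutant beads leave most of the factor unbound. Take the smallest input that gives a strong normal-to-mutant ratio and confirm it by MS. Rank by ratio and consistency, since 900 proteins is ordinary and specific binders needn't be abundant.

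For the new elements, keep three independent differentiations, but freeze each extract in aliquots and split it across all the baits. Ten baits need 3 to 5 mg per replicate. Keep each matched mutant, and let the other elements serve as extra controls.

If ratios remain noisy, dimethyl labelling with a label swap lets you measure each pair together cheaply. If cells remain limiting, screen the five by gel shift and start with those giving a mutation-sensitive band.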